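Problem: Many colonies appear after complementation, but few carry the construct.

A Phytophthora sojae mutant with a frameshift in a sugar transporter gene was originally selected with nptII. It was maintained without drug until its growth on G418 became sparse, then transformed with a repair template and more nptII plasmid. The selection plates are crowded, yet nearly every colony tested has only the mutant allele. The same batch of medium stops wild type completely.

Likely cause: The original nptII is incompletely silenced, allowing untransformed cells through. Picking more colonies mostly yields more background. Confirm this by plating regenerated protoplasts that received no plasmid.

Remedy: Change the recipient. G418 can work a second time when the resident marker is wholly inactive.

1. Passage several verified mutants without drug, preferably recent transformants, which lose resistance most readily.
2. Keep only those that fail entirely on 50 μg/ml G418, judged against wild type and a resistant line.
3. Accept only lines lacking nptII transcript by RT-PCR, including actin and resistant-line controls. A genomic nptII band is no reason for rejection.
4. Verify that plasmid-free protoplasts regenerate well but produce zero colonies under selection.
5. Repeat the transformation at that dose, using fresh nptII plasmid and a template with synonymously altered guide sites.
6. Purify through single zoospores, genotype, and check transporter expression against wild type.

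Limits: This remedy rests on one strain, so test each recipient. Use another selection, such as oxathiapiprolin, if background continues or nptII replaced the target gene.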